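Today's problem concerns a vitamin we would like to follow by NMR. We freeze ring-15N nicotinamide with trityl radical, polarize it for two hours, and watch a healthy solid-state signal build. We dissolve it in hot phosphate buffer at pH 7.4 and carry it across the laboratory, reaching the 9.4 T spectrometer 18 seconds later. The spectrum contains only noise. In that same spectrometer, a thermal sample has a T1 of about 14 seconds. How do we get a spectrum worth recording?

Dissolve in ordinary water containing roughly 0.15 M NaOH, and carry the sample at pH 12–13. You need no protective additive or transfer magnet. Between the magnets, neutral nicotinamide relaxes within a few seconds, so your high-field T1 misleads you. So does the pKa of 3.35, because the lifetime keeps growing far above it. Resist reaching for D2O, which cannot save a neutral sample and lowers both T1 and polarization in base. The evidence is limited and laboratories disagree, so compare neutral and alkaline shots on your own equipment.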